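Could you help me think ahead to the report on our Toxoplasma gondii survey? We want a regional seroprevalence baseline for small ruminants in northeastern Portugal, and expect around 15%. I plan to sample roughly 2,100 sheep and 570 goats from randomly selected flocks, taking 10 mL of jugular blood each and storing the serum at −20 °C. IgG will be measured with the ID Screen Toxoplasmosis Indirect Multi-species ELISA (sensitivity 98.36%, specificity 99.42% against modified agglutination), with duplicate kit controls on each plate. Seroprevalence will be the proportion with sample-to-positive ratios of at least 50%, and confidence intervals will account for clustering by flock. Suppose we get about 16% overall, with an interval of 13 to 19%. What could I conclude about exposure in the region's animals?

The assay figure to look at is the 99.42% specificity, because most animals will be seronegative and false positives among them could inflate your estimate. At this prevalence, though, you would expect roughly five false positives and three false negatives per 1,000 animals, so the errors are small and partly cancel. Correcting for both gives (0.16 − 0.0058)/(0.9836 + 0.9942 − 1), or about 15.8%. A shift of 0.2 percentage points is negligible beside an interval of three points either way.

You could conclude that about one in six small ruminants in the region has IgG against T. gondii, with plausible values running from roughly one in eight to one in five. Random flock selection and an interval that allows for clustering make this a sound regional baseline, consistent with the 15% you expected. Since IgG persists for years, it reflects exposure accumulated over the animals' lives. Report 16% (13 to 19%) as the headline, with the species figures alongside, as sheep make up nearly four fifths of the sample.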